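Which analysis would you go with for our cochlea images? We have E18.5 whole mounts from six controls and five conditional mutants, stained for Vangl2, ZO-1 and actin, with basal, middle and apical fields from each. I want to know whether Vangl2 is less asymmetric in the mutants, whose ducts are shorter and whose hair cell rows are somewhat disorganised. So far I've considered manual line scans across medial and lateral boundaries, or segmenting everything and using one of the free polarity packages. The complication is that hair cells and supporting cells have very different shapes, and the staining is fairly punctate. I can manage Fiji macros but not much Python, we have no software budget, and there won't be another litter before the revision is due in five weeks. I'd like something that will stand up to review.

I'd use blinded manual junction measurements in Fiji, tracing along boundaries instead of scanning across them. This averages out the puncta and avoids whole-cell scores that can confuse altered shape with altered polarity.

Hide Vangl2 and draw on ZO-1, using a segmented line about 0.5 µm wide on a sum projection of the junctional slices. Trace each hair cell's medial and lateral boundaries, avoiding vertices, then have a macro measure background-subtracted Vangl2. Calculate (medial minus lateral) divided by their sum. Call this boundary enrichment, since confocal imaging can't tell which cell contributes the signal.

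Aim for 20 to 30 hair cells per field, chosen by a fixed rule, keeping inner and outer hair cells separate. Match positions by percentage of duct length, because mutant ducts are shorter. Define the axis from the pillar cell row, and also trace the full perimeter in a subset to distinguish rotated Vangl2 from weakened asymmetry. Actin gives you bundle orientation for comparison.

Average by embryo and region, so n is six versus five, and report effect sizes with confidence intervals, using a mixed model or repeated-measures ANOVA. Have a colleague rescore a tenth of the cells.

If disorganisation makes boundaries hard to assign, use Tissue Analyzer segmentation and QuantifyPolarity's PCA method, comparing like cell types. Neither needs Python.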